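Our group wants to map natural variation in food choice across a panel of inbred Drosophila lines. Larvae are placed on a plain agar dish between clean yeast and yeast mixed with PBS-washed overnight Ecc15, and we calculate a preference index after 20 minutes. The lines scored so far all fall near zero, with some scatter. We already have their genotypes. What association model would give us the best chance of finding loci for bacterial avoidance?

Those scores probably contain little avoidance to map, so collect the phenotype again before choosing a model. Overnight Ecc15 fails to drive larvae away on plain agar. The likely reason is that the resting bacteria need fresh nutrients, which yeast paste does not adequately supply.

Switch to LB agar and let both patches sit on it for 30 minutes before introducing larvae. For the contaminated food, start with 100 µL of suspension at OD600 200 per 0.5 g of yeast. Keep the dishes dark and score at 120 minutes as well as 20, because larvae enter contaminated food before rejecting it.

First test a reference strain on LB and plain agar together. On LB, also confirm that it stays on clean yeast, heat-killed Ecc15 and harmless E. coli at matched density.

Once avoidance is reproducible, rescore the panel with triplicate dishes on three days. Calculate the index as (clean − contaminated) ÷ (clean + contaminated). If differences between lines repeat, fit a mixed model accounting for relatedness and day, leaving out the old scores.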